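A treatment can kill a cell or unfold a protein and still leave behind the small feature that an instrument detects. Signals that are enclosed or held in place are especially easy to write off too soon.

Microbiologists, for example, stain tuberculosis bacteria with two dyes to distinguish living cells from dead ones, and then fix them in formaldehyde. One might expect that to scramble the distinction. For reasons unknown, both stains persist, and a healthy culture still reads as almost entirely alive.

Biochemists meet something similar with p53, a protein that grips DNA. Detergent should part the two, even after mild fixation, because the fixative barely reacts with double-stranded DNA. Yet they travel through a detergent gel together. Whether the DNA is bonded or caged is unsettled.

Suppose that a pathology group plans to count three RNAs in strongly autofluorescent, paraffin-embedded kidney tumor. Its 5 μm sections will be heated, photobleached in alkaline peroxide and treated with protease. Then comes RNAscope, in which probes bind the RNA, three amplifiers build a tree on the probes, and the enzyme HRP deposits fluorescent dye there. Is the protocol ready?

Here too, a label is being treated as too delicate for processing, a belief that can prompt costly detours. The trees, like the retained stains and DNA, are more durable than they look. That is known from limited observation, and implies no shared chemistry. Meanwhile, bleaching before the probes bind impairs staining, probably by degrading RNA, so expressing cells could be scored as silent.

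The group should bleach after the third amplifier, before the first HRP reagent and dye. That means 30 minutes on a white lightbox in fresh 4.5% hydrogen peroxide and 24 mM sodium hydroxide in phosphate-buffered saline, followed by thorough rinsing. On spare sections, they should first confirm that bleaching lowers background while positive-control counts hold.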